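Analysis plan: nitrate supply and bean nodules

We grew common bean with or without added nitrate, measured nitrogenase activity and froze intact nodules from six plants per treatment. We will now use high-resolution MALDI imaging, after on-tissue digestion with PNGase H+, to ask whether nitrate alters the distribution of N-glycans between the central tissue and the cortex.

**Eligible material.** Only formalin-fixed, paraffin-embedded nodules will enter the comparison. Cutting the frozen stock directly could leave both treatments blank, possibly because unfixed glycoproteins are lost during washing. Nodules will therefore spend 24 hours in 10% formalin before embedding.

**Processing.** Sections of 7 µm from both treatments will share each conductive slide. After dewaxing, rehydration and 30 minutes of steaming in citraconic buffer near pH 3, slides will go straight into a desiccator. We will omit the water exchange to keep the tissue near the enzyme's optimum of pH 2.6. Digestion will run for two humid hours at 37°C, followed by CHCA coating and positive-mode imaging at 50 µm.

**Comparison.** We will match sodium adducts within 3 ppm, discard sialylated matches, hexose oligomers and off-tissue signals, and compare regional intensities with plants as replicates.

**Condition for proceeding.** This preparation has slender support and mixed outcomes elsewhere. A pilot must show xylosylated and core-fucosylated glycans, with no signal in cracks. A nearly empty result will prompt a review of fixation, retrieval and acidity.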